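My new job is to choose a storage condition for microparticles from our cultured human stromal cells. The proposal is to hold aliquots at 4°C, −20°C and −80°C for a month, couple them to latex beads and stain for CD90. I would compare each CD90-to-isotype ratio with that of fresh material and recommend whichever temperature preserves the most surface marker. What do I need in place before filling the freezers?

My ranking is worthless unless that ratio reflects CD90. On beads, CD90 antibody stains B-cell particles as well as stromal ones, probably by binding particles irrespective of antigen. I could spend a month finding the best way to preserve background.

So I need particles from at least two cell types that I have confirmed lack CD90. B cells and platelets are candidates. Platelet particles alone would falsely reassure me, since they stay negative with this antibody. I'll prepare everything identically and stain equal amounts at the same antibody concentration, with an isotype, antibody alone and CD41 on platelet particles alongside.

I also need each antibody on blocked beads without particles. If those are clean, I can couple first as proposed. If they stay bright, I'll try staining and washing before coupling, still with both negatives.

I'll do this on fresh material first. If stromal particles beat every negative in repeated preparations, storage can begin. If they don't, I'll record no specific staining and drop this readout as the basis for choosing a temperature.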